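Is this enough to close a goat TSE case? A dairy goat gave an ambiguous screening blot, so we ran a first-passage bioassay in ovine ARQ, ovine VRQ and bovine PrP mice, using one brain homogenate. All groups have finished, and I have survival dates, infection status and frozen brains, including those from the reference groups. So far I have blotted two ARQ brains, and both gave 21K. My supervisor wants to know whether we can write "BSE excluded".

Best answer: Not yet. Genuine goat BSE yields occasional 21K brains in some ARQ lines, and you may have picked those. Uniform results from another ARQ line would be no guarantee for yours.

Your survival records are the next thing to use. For each line, compute efficiency = fraction positive × survival score, omitting negatives that died before day 100. Average the survival of positive mice only, and score it 1.00 (under 200 days), 0.83 (200–299), 0.67 (300–399), 0.50 (400–499), 0.33 (500–599) or 0.17 (longer). The warning sign for BSE is a VRQ value beneath both the ARQ and bovine values.

Then type the remaining positives one by one, tallying 19K, 21K and mixed profiles. Any 19K keeps BSE in play, although scrapie often gives it in bovine PrP mice. There, heavy diglycosylation points towards BSE.

Close the case only when both kinds of evidence say scrapie. If they clash, or all lines transmitted poorly, write "inconclusive". The rule comes from little BSE material and is untested on mixtures, so check it against your reference groups.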